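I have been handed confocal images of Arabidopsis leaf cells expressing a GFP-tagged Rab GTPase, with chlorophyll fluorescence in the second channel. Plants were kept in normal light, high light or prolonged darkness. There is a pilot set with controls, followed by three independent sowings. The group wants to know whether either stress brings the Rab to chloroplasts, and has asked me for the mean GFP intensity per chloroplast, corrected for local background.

These images arise from a protein that rides on vesicles, and a vesicle arriving at a chloroplast can stop outside it. Its GFP would then miss my chlorophyll mask, leaving mean intensity and Manders overlap nearly flat. Worse, it would land in the surrounding background ring. Dividing by that ring could make arrival look like departure.

So my first job is to draw intensity profiles across chloroplasts under each treatment, since the two stresses may arrange the Rab differently. If the peaks always coincide, overlap will do. If any treatment gives offset peaks, I need proximity for all three conditions.

I will median filter, top-hat filter and threshold each channel into a binary mask. In a sliding square window, I will count chloroplast pixels (m), Rab pixels (p) and pixels in either mask (u). Each window scores min(m/p, p/m) × (m + p)/(2u), or zero if a channel is missing. Equal areas lying side by side thus earn 0.5 despite having no overlap. I will average the nonzero scores and compare conditions using one mean per sowing.

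The window decides what counts as near. On the pilot controls, I will try 4, 8, 16 pixels and so on up to the cell's width, then fix the size that separates them best. Tuning on the main data would inflate significance.

Because mask areas affect the score, I will vary the thresholds and count the dropped windows. Chloroplasts also move with light, so I will check for crowding by comparing puncta-to-chloroplast distances with those of puncta placed randomly in the same cytoplasm. The index has had little validation, and those distances may serve equally well.

A rise would mean accumulation near chloroplasts, without proving contact. I will report no detectable relocalization only if proximity is flat too and the stresses demonstrably worked.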